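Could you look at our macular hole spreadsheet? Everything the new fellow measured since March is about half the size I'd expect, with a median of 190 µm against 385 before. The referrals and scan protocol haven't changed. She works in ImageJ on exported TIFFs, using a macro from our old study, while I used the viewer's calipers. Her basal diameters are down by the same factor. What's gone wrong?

The macro is almost certainly applying the old study's pixel scale to your current images. Both diameters falling by the same factor points to calibration, and a scale from scans with twice as many A-scans per millimeter would halve every width.

Open the macro and look for a Set Scale command or a hard-coded conversion factor. Compare that with the true horizontal scale, which is the scan width in microns divided by its width in pixels, excluding any fundus panel or border. As a quick check, run the macro on the horizontal scale bar, if the export has one.

If the value suits the original scan, check whether the TIFFs were resized on export. Otherwise, look for the axial scale being applied horizontally, since OCT pixels usually aren't square, or a leftover Global calibration in ImageJ.

Her work should be recoverable. Keep the original column and multiply each horizontal measurement by the correct scale divided by the one she used. Do this per scan, since the scale can vary between eyes, and then reassign the size categories.

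Confirm the correction on about ten holes with the viewer's calipers, expecting agreement within a few tens of microns. If they still disagree, or the scale can't be recovered, remeasure in the viewer. For future scans, have the macro ask for the scale and save it beside each result.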